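A physiologist might reasonably assume that a chamber which warms one mouse strain to fever temperature will do the same for another. However, the setting for C57BL/6J mice overheats C58/J mice, whose restlessness possibly adds heat. What looks like a setting for mice in general really describes the strain used to establish it.

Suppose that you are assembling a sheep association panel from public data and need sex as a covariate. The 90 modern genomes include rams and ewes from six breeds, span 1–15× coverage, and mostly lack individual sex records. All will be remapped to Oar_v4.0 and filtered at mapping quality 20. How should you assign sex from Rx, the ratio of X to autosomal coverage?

Any stock threshold likewise describes the population it was built for, and misleads wherever yours differs. The human requirement that females exceed 0.80 is the inherited chamber setting, and sheep on this reference are the unfamiliar strain. Their values happen to run low, about 0.74 in ewes and 0.42 in rams, with incomplete assembly the suspected cause. Typical ewes would get a missing covariate and could drop out of your model. Derive the cutoffs from the panel's own clusters instead.

1. Calculate reads per base for each chromosome, and divide the X value by each of the 26 autosomal values.
2. Take the mean as Rx, and the standard deviation divided by √26 as its standard error (SE).
3. Plot all animals, confirm two modes, and check any recorded sexes against them.
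4. Put two cutoffs in the gap. Start with XX for Rx − 1.96 × SE > 0.65 and XY for Rx + 1.96 × SE < 0.50, and leave the others unassigned.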